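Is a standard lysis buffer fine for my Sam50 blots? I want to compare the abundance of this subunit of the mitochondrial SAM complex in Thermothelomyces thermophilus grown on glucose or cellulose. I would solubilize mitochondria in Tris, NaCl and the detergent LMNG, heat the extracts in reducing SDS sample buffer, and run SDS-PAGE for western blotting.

Use your standard buffer. Its composition becomes a concern when T. thermophilus SAM is purified in detergent as an intact complex, for example to solve its structure. There it forms artificial dimers, and 200 mM arginine from extraction through affinity elution favors single complexes. You are heating everything in SDS, which takes the complexes apart. Each Sam50 molecule contributes to the same band whether its complex was single or paired beforehand, so pairing cannot distort your comparison. Load equal amounts of protein and run the blots as planned.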